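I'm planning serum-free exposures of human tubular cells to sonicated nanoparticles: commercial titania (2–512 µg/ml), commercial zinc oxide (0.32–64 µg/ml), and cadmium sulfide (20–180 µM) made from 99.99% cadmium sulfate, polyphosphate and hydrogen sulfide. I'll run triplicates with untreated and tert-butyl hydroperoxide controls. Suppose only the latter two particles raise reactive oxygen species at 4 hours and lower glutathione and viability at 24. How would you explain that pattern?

Standard toxicity assays were developed for dissolved chemicals, and assume that the nominal concentration describes the exposure and that the substance leaves the optical readout alone. Particles can settle, dissolve and interact with light. Dissolution is especially informative here: titania is practically insoluble, zinc oxide dissolves readily in medium and acidic lysosomes, and cadmium sulfide can release cadmium more slowly through surface oxidation.

Contaminating metals could conceivably cause the injury, but the amounts argue against it. An impurity at 0.01% of the cadmium precursor would contribute roughly 0.02 µM at the highest dose. Even 0.1% in the zinc oxide would give only about 1 µM, beside nearly 800 µM total zinc. Metal shed during sonication should also affect the titania suspension. Unreacted cadmium is more plausible, although sulfide precipitates it very efficiently when supplied in sufficient quantity, and it would change the source of the ions rather than the toxic element.

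Optical interference is also possible, particularly from coloured, luminescent cadmium sulfide. However, it would have to raise an oxidant signal and lower two different later readouts for two different materials. That is unlikely to explain the whole pattern, and particle-only wells would reveal any direct contribution.

The likeliest explanation is real, composition-dependent toxicity, driven largely by released zinc and cadmium. These ions do not redox-cycle directly, but they bind thiols, impair antioxidant enzymes and disturb mitochondria. Reactive oxygen species therefore rise by 4 hours, followed by glutathione depletion and cell death by 24, with little serum protein available to buffer the metals. Titania releases essentially no toxic ions and is comparatively inert without ultraviolet light. Particle-free ultrafiltrates and matched soluble salts would help separate dissolution in the medium from delivery by ingested particles, while antioxidant rescue would test whether oxidative stress causes the death or accompanies it.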